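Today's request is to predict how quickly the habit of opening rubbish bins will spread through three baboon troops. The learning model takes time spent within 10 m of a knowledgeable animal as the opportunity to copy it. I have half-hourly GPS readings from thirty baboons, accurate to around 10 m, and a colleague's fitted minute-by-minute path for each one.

These paths arise from smoothing each baboon's noisy fixes alone, so companions can be shifted apart for many minutes running. Rare meetings between troops emerge, yet troop-mates may lose more contacts than they gain, even if any close minute counts. My forecast could then make learning within troops too slow.

I will count half-hour windows with contact per day and compare each pair with its raw rate, separating troop-mates from outsiders. Where troop-mates' rates drop, I will rerun the forecast with their raw rates and show both, since neither is verified.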